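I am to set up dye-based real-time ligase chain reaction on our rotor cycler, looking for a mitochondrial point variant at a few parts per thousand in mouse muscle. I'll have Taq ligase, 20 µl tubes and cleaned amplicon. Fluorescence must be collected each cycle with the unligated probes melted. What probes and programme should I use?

That collection step leaves a working enzyme sitting with its substrates. Time set aside for observing is still reaction time, and in an exponential assay anything made by accident gets copied.

My probes could touch down fleetingly on normal mitochondrial sequence, or on one another, and be joined. Variant-free controls would come up sooner, burying the low-level mice.

This is probably why LCR read holds add background even 5–10°C above predicted probe Tms. Ten spare seconds can roughly triple the detection and quantification limits, though I can only suspect the same of our rotor.

I'll give each strand one probe at 65–67°C and one at 69–70°C, with the product at least 10°C higher. Then I'll find the briefest dependable read and compare it with one ten seconds longer, using standards and about 25 variant-free samples for each. Whichever gives lower limits stays, and I expect that to be the shorter.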